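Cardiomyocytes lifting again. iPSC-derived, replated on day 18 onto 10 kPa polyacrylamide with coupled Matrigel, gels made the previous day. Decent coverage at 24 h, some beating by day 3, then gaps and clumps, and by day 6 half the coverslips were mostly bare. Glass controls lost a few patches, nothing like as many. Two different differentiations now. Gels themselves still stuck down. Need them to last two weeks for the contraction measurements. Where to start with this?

Start with the Matrigel coupling. Loss after beating begins, with glass mostly spared, suggests the cells are pulling a weakly anchored coating off the gel. If you use sulfo-SANPAH, it hydrolyses quickly, so dilute a fresh aliquot to 0.5 to 1 mg/mL in 50 mM HEPES, pH 8.5, and expose to UV immediately. Activate twice, rinse quickly and add cold Matrigel overnight at 4°C. Dilute it in HEPES or PBS, since amino acids in medium compete for coupling.

Next is density, because a connected sheet pulls hard enough to peel itself off. Try half as many cells if your measurement allows. Residual monomer is less likely given the good start, but wash the gels overnight before activation anyway.

Compare current and fresh coupling at both densities, three coverslips each, and stain for laminin when gaps appear. Gaps without laminin point to anchorage, while intact laminin suggests the cells are letting go, in which case couple fibronectin at about 50 µg/mL too. Feed with gentle half changes, keeping the surface covered.

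If they still lift, switch to a polydopamine coating or copolymerise an NHS-acrylate into the gel. You could also age the cells on plastic and replate three days before recording, provided the experiment doesn't require two weeks at 10 kPa.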